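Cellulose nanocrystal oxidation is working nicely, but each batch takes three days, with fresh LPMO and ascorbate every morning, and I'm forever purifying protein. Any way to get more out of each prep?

I'd try one dose of enzyme with a slow hydrogen peroxide feed and much less ascorbate. Your reaction is probably limited by the peroxide it generates, while big ascorbate doses plus copper released from damaged LPMO create surges that kill more enzyme.

At small scale, use your usual first enzyme dose with 0.1 mM ascorbate, and compare peroxide at 15, 30 and 60 µM per hour, pumped or added every 15 minutes with good mixing. Add the ascorbate first, and another 0.1 mM every two hours. Keep the fastest feed that gives steady progress, then try halving the enzyme. If it stalls and ascorbate doesn't revive it, use a slower feed next time. Match carboxyl content and crystal yield to your current batches, since overshooting solubilises material.

If feeding is a nuisance, split a sample at each morning's top-up and compare enzyme alone, ascorbate alone and both. Ascorbate at around 1 mM can outlast the enzyme, and adding more with the fresh LPMO can then lower the yield. It may not last a full day, but skip it on any morning when enzyme alone does as well as both. If ascorbate alone does as well, you're replacing enzyme that still works. You could also try 1 mM gallic acid in place of ascorbate, which often gives steadier reactions but can tint the crystals.

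Either way, desalt after copper loading, freeze single-use aliquots, and keep the solids as high as will mix well, because substrate protects the enzyme. I wouldn't bother recovering used LPMO, since much of it will be bound or damaged.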